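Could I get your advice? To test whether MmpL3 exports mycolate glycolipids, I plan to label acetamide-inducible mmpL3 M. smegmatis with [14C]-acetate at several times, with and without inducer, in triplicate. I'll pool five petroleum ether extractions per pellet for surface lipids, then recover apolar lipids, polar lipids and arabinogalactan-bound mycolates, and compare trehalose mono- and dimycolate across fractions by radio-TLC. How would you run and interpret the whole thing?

I picture a cell just washed free of acetamide. It still has MmpL3 and must dilute it over several roughly three-hour divisions. Export then falters and, because MmpL3 is essential, the cell eventually dies. Late labelling could therefore report general collapse, so I want the window when growth first slows but lipid synthesis continues.

Its induced neighbour is hydrolysing acetamide to unlabelled acetate. With inducer typically at tens of millimolar, this could substantially dilute my tracer and exaggerate accumulation in depleted cells. However, dilution should affect the mycolate products similarly, so proportions within each culture remain informative.

At harvest, a warm pellet keeps transferring mycolates, so I'd chill and extract promptly. Could five washes leave surface trehalose dimycolate (TDM) behind? Even at a rough 50% recovery per wash, only 3% of the extractable pool remains, too little to create a major second pool. Counting a sixth wash would check this.

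I'd go ahead, sampling at roughly 0, 3, 6, 9 and 12 hours after washout and tracking viability. I'd pulse both cultures for about 30 minutes in identical acetamide-free medium, then express each species as a share of total mycolate label across all fractions. I expect depletion to raise pellet-associated trehalose monomycolate (TMM) while lowering TDM and arabinogalactan-bound mycolates. That supports MmpL3-dependent TMM export, since both products are made from exported TMM. Petroleum ether extracts TMM poorly, however, so retention alone cannot locate it inside the cell or prove direct transport.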